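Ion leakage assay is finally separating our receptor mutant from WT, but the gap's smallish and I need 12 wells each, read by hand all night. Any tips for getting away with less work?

Drop most of the readings before you drop any wells, since a small gap needs the replication. Look at your existing curves, find where the genotypes separate best, and fix that as your endpoint for future runs. A baseline and two or three readings around that time will usually do.

Then move that window into working hours. If separation comes late and persists, infiltrate in late afternoon and read the next morning. If it comes at 6 to 10 hours, start first thing. Check the new timing once, because light and time of day affect cell death. You can also pull a small aliquot into sealed tubes at each time point and measure them all later, provided your meter takes small volumes.

To tighten the data, use leaves of matching age, punch with a sharp borer away from the midrib, and wash the discs for 30 minutes. Put four to six discs in each well, with one plant per well. At the end, boil or freeze and thaw the samples, and express leakage as a percentage of the total. A small dose test may also widen the gap, as a strong inoculum can mask a partial defect. With less scatter, eight wells may be enough.

If you need full curves for the paper, borrow a logging multichannel conductivity meter, or split one night with a colleague.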